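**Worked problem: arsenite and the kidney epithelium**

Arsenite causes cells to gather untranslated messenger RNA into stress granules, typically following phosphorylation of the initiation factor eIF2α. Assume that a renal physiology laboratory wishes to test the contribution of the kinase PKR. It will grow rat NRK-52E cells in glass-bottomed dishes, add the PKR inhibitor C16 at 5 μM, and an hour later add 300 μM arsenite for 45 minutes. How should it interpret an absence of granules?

Granules will indeed be blocked, but in this line 5 μM C16 achieves that without decreasing eIF2α phosphorylation. The drug also causes two nuclear RNA-binding proteins, HuR and TIA-1, to accumulate in the cytoplasm. The expected picture therefore cannot establish the proposed pathway.

An interpretable design has four arms: vehicle, C16, arsenite and both agents. In each, immunoblot phosphorylated and total eIF2α, and score granules by endogenous YB-1 staining. Then stain HuR and calculate:

R = mean nuclear intensity ÷ mean cytoplasmic intensity

Relocation appears as a smaller R than in the equivalent arm lacking C16.

The blot governs the conclusion. Granule loss with sustained phosphorylation must not be assigned to reduced eIF2α signaling, whatever the value of R. The first things to try next are less C16, provided PKR remains inhibited, or genetic depletion, although neither is guaranteed to remove the difficulty. Even a dose that lowers both granules and phosphorylation would leave the kinase unconfirmed. The laboratory should run all four arms and make any claim about PKR conditional on a genetic test.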